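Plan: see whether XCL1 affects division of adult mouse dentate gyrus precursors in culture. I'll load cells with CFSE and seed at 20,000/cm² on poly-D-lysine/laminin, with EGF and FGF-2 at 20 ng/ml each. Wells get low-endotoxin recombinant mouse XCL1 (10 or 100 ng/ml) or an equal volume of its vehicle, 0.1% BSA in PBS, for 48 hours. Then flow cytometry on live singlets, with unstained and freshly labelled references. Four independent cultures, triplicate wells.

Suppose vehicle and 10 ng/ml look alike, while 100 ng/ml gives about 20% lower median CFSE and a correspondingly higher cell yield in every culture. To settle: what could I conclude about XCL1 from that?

Let's follow a precursor through the experiment. It takes up the dye, loses some loosely retained label over the first hours, recovers from handling and settles on laminin. With EGF and FGF-2 it resumes cycling, roughly halving its fluorescence at each division. Its neighbour in the vehicle well has had the same loading, BSA and waits, so early dye loss affects both alike. At harvest, it carries a record of its divisions that detachment and a short wait for the cytometer won't erase.

Could our cell grow dimmer without dividing more? XCL1 would have to strip an extra fifth of a label that is covalently bound to protein. Altered protein turnover could contribute, but it wouldn't produce extra cells. We can also check the sizes: fluorescence at 0.8 of control implies about a third of an extra division, predicting roughly 25% more cells. A corresponding rise in yield makes a dye artefact unlikely.

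Could our cell simply be surviving or attaching better? That would raise yield, but rescuing cells indiscriminately wouldn't lower their CFSE. We would need selective rescue of the faster dividers, in just the amount that makes the two readouts agree. That is possible, but less likely than extra division, especially if the dead fractions are similar.

So we can conclude that XCL1 at 100 ng/ml modestly increases proliferation of these cultured precursors, by roughly 0.3 divisions over 48 hours on top of EGF and FGF-2, with no detectable effect at 10 ng/ml. We haven't established whether cells cycle faster or more of them enter the cycle, which receptor is involved, or whether this happens in the intact dentate gyrus.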